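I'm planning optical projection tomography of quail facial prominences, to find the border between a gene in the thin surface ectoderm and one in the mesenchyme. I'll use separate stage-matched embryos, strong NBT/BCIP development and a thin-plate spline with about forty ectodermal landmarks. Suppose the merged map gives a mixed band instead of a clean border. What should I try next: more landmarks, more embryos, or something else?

**Best answer**

You're trying to establish ownership of signal where two things touch. If the technique can't discriminate between them, proximity looks like membership. The same mistake arises in selecting antibodies against cells: some recovered "cell binders" actually recognise the matrix deposited beside them.

Your ectodermal signal may similarly be passing as mesenchymal. In limb buds, heavy NBT/BCIP blocks autofluorescence from the thin ridge used for registration. You'd think landmarks placed beneath it would throw its signal outward and leave a space, but it maps into the tissue below, probably owing to limited resolution as well as bad landmarks. For the face that's a suspicion, though enough to doubt a mixed band. Extra landmarks can't restore invisible anatomy, and extra embryos would share the bias.

First look for holes in the unwarped autofluorescence wherever the ectoderm is stained. Then redo that probe with a peroxidase-linked antibody and fluorescent tyramide, skipping glutaraldehyde to keep background down. If masking contributes, the band should narrow. Don't count on its disappearing, because warped scans cannot reliably distinguish layers in contact. To locate the actual border, label both transcripts in one embryo and section it.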